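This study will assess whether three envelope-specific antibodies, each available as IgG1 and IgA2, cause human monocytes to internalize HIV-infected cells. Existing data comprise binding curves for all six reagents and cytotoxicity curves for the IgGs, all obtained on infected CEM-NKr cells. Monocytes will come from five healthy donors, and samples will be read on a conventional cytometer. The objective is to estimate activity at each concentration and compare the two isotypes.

**Eligible targets.** The main analysis will use only wells containing primary CD4+ T cells. Although CEM-NKr would give continuity with existing data, susceptibility to killing does not establish that a cell can be engulfed. The line exceeds monocytes in size and may yield no signal despite ample infection, concealing both activity and isotype differences.

Targets will be negatively selected, activated with phytohemagglutinin for 48 hours, and assayed on day three or four after infection. Preparations with 10–40% p24-positive viable cells will be considered adequate.

**Data collection.** Each well will receive 30,000 targets and antibody at 0.05, 0.15, 0.5, or 1 µg/mL for 30 minutes at 37°C. Every plate will carry matched irrelevant isotypes and wells without antibody. We will add 90,000 dye-labeled monocytes, with CD89 expression confirmed, for three hours. Samples will then undergo washing, surface CD3 staining, fixation, permeabilization, and p24 staining.

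**Endpoint.** Wells without antibody will fix the p24 threshold. Among dye-positive events, we will calculate:

Specific phagocytosis = % p24-positive with test antibody − % p24-positive with irrelevant antibody.

Isotypes will be compared within each donor at equal concentrations.

**Quality control.** Positive events should be negative for surface CD3, since its presence indicates an adherent target. A subset will be imaged to distinguish whole cells from fragments or virions. Background above a few percent will prompt review, because even active antibodies may recruit only about a tenth to a fifth of monocytes.

**Assumptions to be checked.** Support for the target choice is narrow, findings elsewhere vary, and the role of size is inferred. A preliminary run will therefore test both target types across doses and times, including incubations beyond two hours. Final conditions will be locked afterward. A negative obtained solely with an unvalidated line will be reported as uninterpretable.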